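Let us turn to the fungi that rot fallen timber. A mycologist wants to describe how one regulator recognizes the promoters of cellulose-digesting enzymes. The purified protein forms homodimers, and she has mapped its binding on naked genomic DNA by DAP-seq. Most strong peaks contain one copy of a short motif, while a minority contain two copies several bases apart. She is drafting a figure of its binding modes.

Should she draw a lone subunit on all those single copies? Ask yourselves what she would see if a second subunit were pressed against the first and, in that position, preferred different bases. She would see one copy. A search for two can overlook the dominant dimer site entirely.

We know this from plant MYBs, with just one drastic example firmly established, so for a fungus it is something to check. She should select long random DNA with the complete protein by high-throughput SELEX, find enriched long seeds, and turn each seed and its one-mismatch neighbors into a matrix. Neither half is told what to look like.

Then she returns to her peaks, scans at p = 0.00001, and divides the hit count by that in shuffled peaks. Suppose an enriched matrix has one strange half. She replaces its informative bases and scans once more. A collapse in matches says that half contributes, whereas little change suggests that the familiar half carried the signal. After a gel shift against a single-site probe, she can draw her figure.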